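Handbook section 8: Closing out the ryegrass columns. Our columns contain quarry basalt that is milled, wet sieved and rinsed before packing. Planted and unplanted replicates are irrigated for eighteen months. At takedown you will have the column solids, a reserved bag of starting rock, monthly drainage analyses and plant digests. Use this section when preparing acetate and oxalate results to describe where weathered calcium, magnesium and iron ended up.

1. Extract reserved and weathered rock identically, since yields depend on procedure. Moles equal blank-corrected molarity × extract litres × column dry mass / subsample dry mass.

2. List both as acetate-extractable and oxalate-extractable pools, and never label their difference secondary minerals. Rinsed fresh basalt can out-yield weathered basalt, probably because milling leaves reactive surfaces that irrigation removes. The net change in extractability can therefore be negative even when precipitates form.

3. Measure the ryegrass effect against unplanted replicates of the same age. This is the key comparison because they share a leaching history, although the result is only relative.

4. Report drainage export minus inputs plus plant uptake separately, as minimum release. Including a negative extraction change would cancel real dissolution.

5. Plot drainage chemistry over time, because an early pulse is consistent with reactive material being lost.

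6. Inspect grains and compare extract ratios with primary minerals and glass before claiming new phases, since supersaturation is insufficient. Otherwise, report formation as unresolved, with final pools as upper bounds on recoverable secondary material.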